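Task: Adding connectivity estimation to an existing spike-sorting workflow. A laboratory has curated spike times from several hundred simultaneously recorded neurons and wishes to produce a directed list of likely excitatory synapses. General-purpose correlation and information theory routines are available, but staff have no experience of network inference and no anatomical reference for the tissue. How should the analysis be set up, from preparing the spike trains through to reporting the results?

Base the analysis on cross-correlograms, looking for sharp, short-latency peaks above a slow baseline. These are easier to check than information measures and show sign and direction. Mutual information and transfer entropy also reward pairs where a spike predicts silence, which are often unconnected. If you add either, keep only pairs that are positively correlated at the candidate synaptic lag, since a real synapse can look negative at other lags.

First remove duplicate units and those with substantial refractory contamination, and restrict each pair to periods when both are stable. Aim for at least an hour of data and about 1,000 spikes per unit, marking sparser pairs as untested.

Compute correlograms in 0.5 ms bins over 50 ms either side of zero. Estimate the baseline by smoothing with a partially hollow Gaussian of about 10 ms standard deviation, then apply a Poisson test for excess counts at roughly 1 to 4 ms. Control the false discovery rate at 1% across all ordered pairs. Inspect the survivors, rejecting peaks that straddle zero and distrusting those on shared channels, where overlapping spikes get lost. If bursting distorts the baselines, use the published GLMCC method instead.

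Without anatomy, validate by rerunning on trains jittered by about 5 ms to estimate chance detections, inserting artificial connections to measure sensitivity, and comparing recording halves.

Report source, target, latency, spike counts, adjusted p value and transmission probability (excess target spikes per source spike). Call the connections putative, because common input can mimic a synapse and many real synapses will go undetected.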